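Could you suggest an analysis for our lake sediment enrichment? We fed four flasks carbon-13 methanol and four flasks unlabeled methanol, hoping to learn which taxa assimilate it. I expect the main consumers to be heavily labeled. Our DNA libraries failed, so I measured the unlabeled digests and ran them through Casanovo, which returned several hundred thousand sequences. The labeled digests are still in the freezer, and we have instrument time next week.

The usual move is to search all those sequences and rely on false discovery control, but that will cost you real identifications. Wrong predictions can outnumber right ones roughly tenfold, and some have the mass of a true peptide with a few residues changed. Having been fitted to your spectra, they can outrank both that peptide and the decoys. No later cleanup returns the spectrum to its proper owner. Here is what I would do.

1. Before next week's runs, mix each labeled digest equally with unlabeled peptides to supply reference identifications. Take predictions only from the unlabeled flasks, since sequencing tolerates about 5% carbon-13 but fails with heavy labeling.
2. Combine the predictions and drop everything scoring 0.99 or less. This matters most, because the true peptides freed from competition can outnumber those you drop.
3. Search the remainder with cleavage disabled at a 1% false discovery rate, then quantify label in MetaProSIP.
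4. Redo the whole search at, say, 0.95, 0.98 and 0.995. Pick the cutoff with the most labeled peptides that recur in at least two flasks and match reference proteins of credible sediment organisms. Look at which spectra switch sequence. Trimming an old hit list cannot reveal these gains.
5. Add tryptic peptides from an organism absent from your flasks to the database. With E foreign identifications, T target identifications and a foreign-to-target database ratio r, the estimated false discovery proportion is E(1 + 1/r)/(T + E). Aim for about 1%. Nearly correct variants escape this check, so also watch the share matching no reference.
6. Assign taxa by lowest common ancestor, equating leucine with isoleucine and requiring three replicated peptides each. Follow up unassigned or surprising labeled peptides with similarity searches.

Support for 0.99 comes only from defined or enriched communities analyzed with Casanovo 3.5 and MS-GF+, so please don't skip step 4. Rare consumers may still be missed.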